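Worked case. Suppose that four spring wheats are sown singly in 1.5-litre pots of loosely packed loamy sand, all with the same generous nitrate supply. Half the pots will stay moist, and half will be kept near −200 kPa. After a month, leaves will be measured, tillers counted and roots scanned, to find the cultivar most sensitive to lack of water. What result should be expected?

Begin by distinguishing the operation from its purpose. The operation is to dry a porous solid, which alters more than its water content. Where a single operation creates two stresses with a common outcome, the subject that suffers most may be vulnerable to either.

The two stresses here are reduced water availability and increased resistance to root growth. The latter restricts shoots too, probably through root signals. Assigning all the stunting to water would exaggerate its role, and might single out the wrong cultivar.

Expect penetrometer readings near 0.3 MPa in moist pots and 1 MPa in dry ones, despite the loose packing. By itself, 0.75 MPa shortens wheat leaves by roughly a tenth to a fifth and reduces tillering. The dry plants should thus be smaller, in an order that may chiefly reflect impedance, although the evidence is indirect and concerns leaf length in young plants.

To interpret that order, measure resistance in both treatments and extract root diameters from the scans. Water stress alone tends to thin roots or leave them unchanged, so an increase of 10–20% implicates impedance. Until the cultivars have also been compared in strong but well-watered sand, describe the worst as sensitive to moderate soil drying, and state that sensitivity to water shortage has not been shown.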